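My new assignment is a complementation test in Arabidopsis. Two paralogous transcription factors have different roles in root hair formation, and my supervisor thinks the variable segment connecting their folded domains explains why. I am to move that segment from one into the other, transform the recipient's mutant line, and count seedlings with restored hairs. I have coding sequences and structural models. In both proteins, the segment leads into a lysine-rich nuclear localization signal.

Before choosing primers, I should establish where that signal begins in each parent. If both basic runs are equally long and have clear edges, the ordinary cut will do. If the donor's is longer, trading residue for residue would bring some of it across disguised as connector. Bald roots might then reflect an altered signal, and I'd wrongly conclude that the connector sets the protein's role.

So I'll outline each run in full and anchor the alignment at both of its edges, letting an internal gap absorb the difference. The transferred piece will begin after the upstream folds stop corresponding in the models, and finish right before the donor's run. The recipient keeps its entire signal. Preserving that takes priority over preserving protein length, and I'll verify it on the assembled sequence.

I'm borrowing this caution from one pair of mouse proteins, and it may matter less in plants. For any doubtful residue, I'll compare lines with and without it against the wild-type transgene at similar expression, trusting only the defect that survives both designs.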